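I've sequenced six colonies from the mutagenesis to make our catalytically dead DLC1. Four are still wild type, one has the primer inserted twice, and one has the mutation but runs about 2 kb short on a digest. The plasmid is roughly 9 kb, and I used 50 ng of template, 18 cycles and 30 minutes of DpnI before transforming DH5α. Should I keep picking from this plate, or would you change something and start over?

I'd start over. Four wild types suggest that parental template is surviving, and the other two clones show that the real products are often faulty, so further picking could waste a lot of sequencing.

I would change these things together:

- Drop the template to 5 to 10 ng and digest with fresh DpnI for two hours at 37°C, mixing well, to cut the background.
- If your primers are fully complementary, redesign them, as that design encourages tandem insertions. I'd use back-to-back primers with the mutation in one, then phosphorylate and ligate the product. Partially overlapping primers with 3′ overhangs also work and need no ligation.
- With back-to-back primers, run about 25 cycles with Q5 or a similar enzyme, allowing about five minutes for extension. Try a few annealing temperatures, and add 3% DMSO if amplification is poor.
- Check 5 µL on a gel for a clean 9 kb band, and gel-purify it if there are shorter products, which could explain your deletion.
- If the vector is lentiviral or retroviral, use Stbl3 or NEB Stable at 30°C, since recombination between the LTRs is another source of deletions.

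Carry a no-polymerase control through the DpnI digest and transformation. It should give almost no colonies, and if it rivals your real plate, fix the digest before picking anything. Otherwise, screen six colonies by digest and send two or three full-size ones for whole-plasmid sequencing.

Keep the short clone, because it may offer a shortcut. If the deletion lies away from the mutation, you can move a sequence-verified restriction fragment carrying the change into your parental plasmid. Failing that, and if the new PCR won't cooperate, amplify two overlapping pieces of DLC1 that meet at the mutation and Gibson-assemble them into the cut vector.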